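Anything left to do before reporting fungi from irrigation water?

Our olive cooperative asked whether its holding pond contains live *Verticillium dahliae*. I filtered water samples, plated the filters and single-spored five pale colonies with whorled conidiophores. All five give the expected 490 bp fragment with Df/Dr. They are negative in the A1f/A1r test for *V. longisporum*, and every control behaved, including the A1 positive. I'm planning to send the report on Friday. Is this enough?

**Accepted answer:** You still need sequences. Your A1 result deals with *V. longisporum*, but says nothing about *Gibellulopsis nigrescens*. That fungus used to be classed in *Verticillium* and could account for everything you describe, including the 490 bp fragment. *V. isaacii* is another possible source of it. How often this happens is not well known, though a lane of verified *G. nigrescens* DNA can reveal cross-reaction in your hands.

Amplify each of the five with ITS1/ITS4 and have the products sequenced. Use the pure cultures, since DNA straight from the pond is mixed and needs other methods. Align good reads with vetted references covering *G. nigrescens* and the ten *Verticillium* species, trim the ends to match, and run a bootstrapped tree using *Gibellulopsis* as the outgroup. Go by that placement, as the first database hit may carry a misleading label. Given your A1 negatives, anything sitting with *V. dahliae* can be reported as such.

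If Friday comes first, tell the cooperative that the identification is presumptive and *G. nigrescens* has not been excluded.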